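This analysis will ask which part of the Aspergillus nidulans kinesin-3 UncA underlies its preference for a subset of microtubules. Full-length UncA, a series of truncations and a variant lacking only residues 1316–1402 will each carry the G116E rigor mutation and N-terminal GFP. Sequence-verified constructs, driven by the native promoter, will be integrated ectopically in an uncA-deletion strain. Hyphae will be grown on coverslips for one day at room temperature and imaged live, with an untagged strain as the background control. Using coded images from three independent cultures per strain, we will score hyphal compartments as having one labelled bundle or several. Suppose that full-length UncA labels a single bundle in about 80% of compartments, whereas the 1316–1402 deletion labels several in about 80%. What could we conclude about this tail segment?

Rigor labelling relies on a motor staying where it binds, and on microtubules being separate enough to count. Your hyphae suit this well, since they are thin and contain only a few bundles, unlike a crowded animal cell. G116E is also common to all constructs, so any stabilising effect of rigor binding is shared.

The method also assumes that the motor is not abundant enough to saturate its preferred track and spill onto others. Ectopic integration can alter copy number and expression, and a deletion can alter stability. However, reversing the pattern in most compartments would probably require a substantial excess, and you are using the native promoter in a background without endogenous UncA. That makes abundance the less likely explanation. Comparing GFP intensity in your existing images, ideally across independent transformants, would show whether the difference holds at similar levels.

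You could reasonably conclude that residues 1316–1402 are required for UncA's normal preference for one microtubule bundle, but are dispensable for microtubule binding itself. The truncations should support this if selectivity disappears as the segment is removed. The result would not establish that the segment is sufficient, or whether it recognises tubulin directly or acts through a partner or the motor's conformation.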